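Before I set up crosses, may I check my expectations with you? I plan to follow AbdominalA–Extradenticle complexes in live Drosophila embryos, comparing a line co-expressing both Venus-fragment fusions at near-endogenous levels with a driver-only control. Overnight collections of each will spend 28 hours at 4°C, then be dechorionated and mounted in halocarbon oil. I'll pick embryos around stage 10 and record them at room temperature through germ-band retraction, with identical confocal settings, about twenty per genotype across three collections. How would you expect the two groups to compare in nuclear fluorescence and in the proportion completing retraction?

Split-Venus imaging was developed largely in cultured cells, which remain in much the same state while the fragments assemble and the chromophore matures. It relies on time, oxygen and expression low enough to limit chance assembly. An embryo under halocarbon oil has adequate oxygen, and near-endogenous expression favours specific complexes. Time is the scarce resource, since stage 10 passes in about an hour. The cold hold addresses this by nearly arresting development while allowing fusions already made to mature slowly.

That raises the question of whether embryos tolerate 28 hours at 4°C. Chilling can kill them, especially during the early cleavage divisions, so an overnight collection will include casualties. However, embryos picked around stage 10 soon after rewarming were already past gastrulation when chilled, and are considerably more tolerant. Selection for normal morphology also removes obvious damage. To defeat the comparison, cold would have to stop most of these selected embryos within the next few hours. Some delay and occasional arrest are more likely, and both genotypes receive the same treatment.

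A second concern is that Venus assembly locks the two transcription factors together and might disturb development. At near-endogenous levels, however, this would have to disrupt a large morphogenetic movement within hours to alter the endpoint. Subtle changes in segment identity are more plausible than failed retraction.

The fusion line should therefore show clear nuclear fluorescence in the driver's expression domain, abdominal for an abdominalA driver, while controls show only background, including yolk autofluorescence. Most selected embryos in both groups should complete retraction, in similar proportions, over roughly four to six hours at room temperature. Twenty per genotype will reveal only a large difference in completion. The crosses can go ahead as planned, with the signal read as accumulated complex formation.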